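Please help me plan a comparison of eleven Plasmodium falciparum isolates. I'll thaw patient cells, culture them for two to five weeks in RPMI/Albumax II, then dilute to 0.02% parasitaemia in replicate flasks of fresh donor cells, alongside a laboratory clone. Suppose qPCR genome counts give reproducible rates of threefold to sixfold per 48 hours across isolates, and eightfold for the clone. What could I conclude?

You could conclude that these recently cultured isolates differ about twofold in multiplication rate under common conditions, and that all multiply more slowly than your laboratory clone. The differences compound: over three cycles, threefold, sixfold and eightfold rates give 27-, 216- and 512-fold increases.

Starting at 0.02% keeps crowding minimal over that period, and weeks of culture followed by dilution into fresh cells remove most effects of the patients' red cells, antibodies and drugs. Use the same donor blood throughout and estimate each rate from the slope of log genome count against time.

Could the unequal time in culture explain the spread? The greatest difference is three weeks, or about ten cycles. A new mutant with even a 20% advantage would gain only about sixfold in relative abundance over that interval and remain rare. Shifts in gene expression or among coinfecting clones could nudge a rate, but substantial adaptation generally takes months and is unlikely to account for a doubling here. You can reasonably report real variation among isolates in early-culture growth.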